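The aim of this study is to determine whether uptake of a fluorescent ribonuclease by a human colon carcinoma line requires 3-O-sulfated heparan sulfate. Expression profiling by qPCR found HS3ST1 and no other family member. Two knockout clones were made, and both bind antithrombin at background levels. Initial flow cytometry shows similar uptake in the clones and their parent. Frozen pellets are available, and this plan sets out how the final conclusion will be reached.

Results like these arise either because uptake ignores 3-O-sulfate or because it uses sites that survived the deletion. Antithrombin reports only certain motifs, and products can be present without detectable transcripts, so neither check separates these explanations. Well over half of the measured 3-O-sulfated material may persist. Support for that estimate is narrow, so each line will be measured.

Pellets of about four million cells will be protease-digested and spiked with a carbon-13 recovery standard before anion exchange and desalting. Labeled 3-O-sulfated standards spanning several motifs will be added before digestion with heparin lyases I and II, and labeled disaccharides afterward. LC-MS/MS of the 2-aminoacridone derivatives will cover tetrasaccharides as well as disaccharides, since disaccharides alone miss many sites.

Amounts will equal the native-to-standard area ratio multiplied by the standard added. We will compare individual species and totals, checking recovery and N-, 2-O- and 6-O-sulfation.

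Unchanged uptake will exclude a requirement only for the structures shown to disappear. Surviving structures, and those outside the panel, will be reported as untested.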